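When is an empty binding site really empty? In AlphaFold 3 predictions, a receptor submitted without partners can fill its own docking cavity with its loose tail. The tail probably imitates a partner and favours the open shape. Erasing it from the finished model leaves that shape behind, so it must be removed before prediction. In general, a built-in stand-in has to go before the experiment starts.

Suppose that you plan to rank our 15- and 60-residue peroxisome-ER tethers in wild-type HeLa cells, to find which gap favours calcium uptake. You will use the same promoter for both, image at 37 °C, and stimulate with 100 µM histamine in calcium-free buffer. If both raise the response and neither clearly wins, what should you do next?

These peroxisomes are no more unattached than that cavity is vacant. Native ACBD5 already holds them to the ER and probably covers for the weaker construct, inviting the verdict that either gap will do. Subtracting the control response afterwards cannot show what each tether does alone.

Constructs that both help normal cells can differ in rescuing depleted ones. Separately, a linker can alter delivery to peroxisomes and their placement, so equal expression leaves more than the gap varying.

1. Give control or ACBD5 siRNA 72 hours before imaging, and confirm depletion by immunoblot.
2. At 24 hours before imaging, transfect each background with the sensor plus either tether or a non-bridging control.
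3. Compare cells of similar peroxisomal tether signal and peroxisome distance from the nucleus.
4. Report a construct effect unless electron microscopy shows different gaps, with targeting, position, contact extent and cytosolic responses all comparable.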